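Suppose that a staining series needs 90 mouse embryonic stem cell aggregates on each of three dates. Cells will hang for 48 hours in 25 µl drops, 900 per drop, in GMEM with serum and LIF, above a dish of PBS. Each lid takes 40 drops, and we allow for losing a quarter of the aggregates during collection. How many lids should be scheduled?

Evaporation is the obvious concern, but the PBS reservoir keeps the drops humid over two days.

The calculation also treats a count of containers as a count of the objects that assemble inside them. Such a conversion is dependable only under conditions where it is known to hold. In serum-free N2B27, drops with this many cells typically form several unequal aggregates, for unknown reasons, and the conversion would understate yield while overstating size.

These drops, however, contain serum and LIF. Both medium and vessel match the conditions in which mouse ES cells form one aggregate per drop, so the ordinary arithmetic applies.

With three quarters recovered, 90 aggregates require 90 ÷ 0.75 = 120 drops, containing 108,000 cells in 3 ml. Set up three lids two days before each date, making nine lids altogether.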